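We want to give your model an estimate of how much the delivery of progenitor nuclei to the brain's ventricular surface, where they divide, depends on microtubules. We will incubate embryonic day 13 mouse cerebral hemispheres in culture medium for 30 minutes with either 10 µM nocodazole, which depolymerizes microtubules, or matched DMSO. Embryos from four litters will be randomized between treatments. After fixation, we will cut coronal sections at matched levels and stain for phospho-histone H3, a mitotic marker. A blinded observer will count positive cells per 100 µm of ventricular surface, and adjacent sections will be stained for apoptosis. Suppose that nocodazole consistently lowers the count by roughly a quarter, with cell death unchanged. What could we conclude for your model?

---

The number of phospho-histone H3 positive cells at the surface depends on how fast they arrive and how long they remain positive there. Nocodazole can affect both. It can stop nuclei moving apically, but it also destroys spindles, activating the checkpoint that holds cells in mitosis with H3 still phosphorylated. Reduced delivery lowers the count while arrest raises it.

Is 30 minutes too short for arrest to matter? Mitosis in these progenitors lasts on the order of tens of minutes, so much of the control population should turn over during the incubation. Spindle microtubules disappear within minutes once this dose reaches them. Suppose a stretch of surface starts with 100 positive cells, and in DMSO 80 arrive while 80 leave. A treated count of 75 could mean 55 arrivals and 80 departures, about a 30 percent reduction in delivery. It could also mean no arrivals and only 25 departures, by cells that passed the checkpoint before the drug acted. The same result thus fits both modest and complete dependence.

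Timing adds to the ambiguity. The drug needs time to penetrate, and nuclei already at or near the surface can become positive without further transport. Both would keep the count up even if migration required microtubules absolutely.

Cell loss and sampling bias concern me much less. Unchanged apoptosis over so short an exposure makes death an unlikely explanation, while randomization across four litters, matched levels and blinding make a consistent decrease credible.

What has decreased, though, is a density. Arrest and slow penetration both concern the number of cells, and I have yet to examine the 100 µm beneath them. Does it contain equally many progenitors after their microtubules are gone? Cells that lose internal support may change shape, and matching section levels would not control for that.

Here I have to rely on the little that has been measured in cerebral explants, since logic alone would not predict a sizeable change so soon. Progenitor endfeet tend to widen in nocodazole, stretching the surface enough to dilute mitoses by around 20 percent. Findings vary, so this is a risk to test in this preparation.

I would give the model no delivery estimate from this result yet. Measure ventricular length between fixed anatomical landmarks, and scale the treated density up by any expansion relative to DMSO before interpreting it. Quantifying arrivals would still take live imaging, given the checkpoint arrest. I suspect that correction will remove much of the drop, but hold that expectation with only moderate confidence.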